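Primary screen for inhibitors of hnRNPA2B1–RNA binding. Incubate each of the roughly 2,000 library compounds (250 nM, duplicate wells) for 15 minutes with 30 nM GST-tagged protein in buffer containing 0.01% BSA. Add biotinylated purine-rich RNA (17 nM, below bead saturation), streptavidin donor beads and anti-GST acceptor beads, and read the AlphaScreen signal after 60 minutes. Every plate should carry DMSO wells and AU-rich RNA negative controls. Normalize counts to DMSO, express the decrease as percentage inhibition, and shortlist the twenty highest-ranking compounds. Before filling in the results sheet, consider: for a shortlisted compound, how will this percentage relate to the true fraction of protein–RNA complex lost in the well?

The percentage equals the fraction of complex lost only if a compound well and a DMSO well give the same light per complex. Dividing by DMSO cancels solvent effects and plate-wide variation, but the compound is absent from the reference, so anything it does to the beads or the light remains. The AU-rich control establishes sequence specificity and background without testing this, and duplicates reproduce interference faithfully.

At 250 nM, interference in bulk solution should be small. Even a strong dye would absorb only a few percent of the light, and a freely dissolved singlet-oxygen quencher would remove roughly a percent. Compounds that bind the detection reagents are more serious. A tight streptavidin ligand at this concentration could block RNA capture, while a hydrophobic or metal-binding quencher could accumulate on the beads, with 0.01% BSA offering limited protection.

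Such compounds will be uncommon, but the shortlist is the top 1% of the library, and true submicromolar inhibitors of a broad protein–RNA interface are also rare. Interference in just 0.5% of compounds could fill half the list. The errors multiply: a compound that removes 20% of the complex and halves detection scores 60% inhibition. Ranking selects for precisely this error.

Staying below bead saturation limits the hook effect, although multivalent bead contacts can still make the response nonlinear. That affects the scale of genuine inhibition without offsetting false hits.

For shortlisted compounds, the percentage will therefore tend to overstate the complex lost, and some may disrupt none at all. It should be entered as percentage reduction in AlphaScreen signal. The twenty should be retested at 250 nM with the same beads and buffer, using biotinylated GST titrated to a similar signal in place of protein and RNA. Those that spare this signal should then be confirmed by a bead-free dose response, such as a gel shift.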